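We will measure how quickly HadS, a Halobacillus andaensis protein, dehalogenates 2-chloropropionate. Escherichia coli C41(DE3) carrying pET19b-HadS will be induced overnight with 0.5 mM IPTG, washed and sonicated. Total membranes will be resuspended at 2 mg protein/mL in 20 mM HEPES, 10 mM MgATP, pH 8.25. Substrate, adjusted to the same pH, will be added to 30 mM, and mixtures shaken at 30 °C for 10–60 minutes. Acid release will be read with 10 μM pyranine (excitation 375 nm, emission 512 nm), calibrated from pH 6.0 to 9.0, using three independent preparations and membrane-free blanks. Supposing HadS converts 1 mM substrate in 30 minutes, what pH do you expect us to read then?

The obvious calculation gives about pH 8.1. Hydrolytic dehalogenation releases one proton per substrate molecule. With a pKa near 7.45 at 30 °C, 20 mM HEPES at pH 8.25 contains roughly 17.3 mM base and 2.7 mM acid. Adding 1 mM protons changes these to 16.3 and 3.7 mM, a fall of about 0.15 units.

That assumes HadS is the only substantial source of acid, but the mixture also contains 10 mM MgATP and crude E. coli membranes. Sonication produces largely inside-out vesicles, exposing the F1Fo ATPase to the medium, and ATP hydrolysis at this pH releases nearly one proton per molecule. Could that compete with HadS? At a rough activity of 0.1–0.5 µmol/min/mg, 2 mg/mL of membrane protein would hydrolyse 0.2–1 mM ATP per minute. Even allowing for slowing as ADP and a proton gradient build up, several millimolar to nearly all of the ATP could be gone in 30 minutes, against just 1 mM of substrate.

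An extra 4–9 mM of acid would bring the pH to roughly 7.3–7.7, with the released phosphate providing some buffering at the lower end. The membrane-free blanks lack the ATPase too, so they would stay near 8.25 and make the whole fall look like dehalogenation. All three preparations would reproduce the error.

Omit ATP if HadS does not need it. If it does, measure lactate formation or chloride release directly. In either case, include empty-vector membranes with substrate and HadS membranes without substrate. Subtracting those controls from the pH signal alone would be imprecise with ATP present, because modest differences in ATPase activity could equal the entire HadS contribution.

I therefore expect roughly pH 7.3–7.7, well below 8.1, with most of the fall coming from ATP hydrolysis.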